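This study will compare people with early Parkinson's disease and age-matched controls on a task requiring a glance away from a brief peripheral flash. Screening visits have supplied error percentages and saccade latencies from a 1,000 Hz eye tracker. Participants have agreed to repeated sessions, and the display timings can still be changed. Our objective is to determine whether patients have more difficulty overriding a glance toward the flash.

Overall accuracy will be descriptive only, because it confounds capture and lapses with response speed. Slower patients could appear unimpaired simply by having longer to process the flash.

Fixation offset will authorize movement and lead the flash by a random 0–350 ms. The deadline, initially 450 ms after offset, will be lengthened if either group's accuracy fails to level off. Each practiced participant will contribute several thousand trials, with fast guesses retained.

We will compute individual accuracy in sliding 30 ms bins of saccade onset minus cue onset and fit curves that permit a dip. The primary outcome is the time at which accuracy rises to 75%. Secondary outcomes are capture, the mean of max(0, 0.5 − accuracy) over 70–170 ms, and lapses, the error rate within each group's own plateau. Confidence intervals will come from bootstrapping trials.

We anticipate maximal capture near 100 ms, as in urgent human and macaque gap tasks, although non-urgent human errors often occupy 160–250 ms. Since reports are inconsistent, the analyst must check this timing in pilot data before fixing the window.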